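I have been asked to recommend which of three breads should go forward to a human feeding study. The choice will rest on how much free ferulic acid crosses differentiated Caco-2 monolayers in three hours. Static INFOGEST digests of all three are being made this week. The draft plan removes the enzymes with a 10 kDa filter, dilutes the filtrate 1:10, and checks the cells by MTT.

My ranking only means something if the barrier holds. A 10 kDa filtrate can sharply lower transepithelial electrical resistance (TEER) at 1:10 while MTT looks normal, so I could end up recommending whichever bread causes the most leakage. I will switch to 3 kDa, which generally preserves the barrier.

I need a water digest processed alongside the breads. Working at 4°C, I will clarify each at 4,500 × g for 10 minutes and ultrafilter at 4,000 × g for 60 minutes. Then I will filter at 0.22 µm and dilute 1:10 in serum-free, phenol red-free DMEM.

Reports from other laboratories are mixed, so a three-hour pilot comes first. I will divide each treated well's after/before TEER ratio by the medium-only ratio and multiply by 100. That figure and viability must both reach 80% of control, or I dilute further. Using 1:5 would need its own test for each bread.

I should also assay ferulic acid before and after ultrafiltration, since unequal losses could reorder the breads too.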